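# Measuring phage inactivation by polymeric biguanide (PHMB) sanitizers

## What goes wrong with plaque counts?

When you test a PHMB sanitizer against lactococcal 936-group phages in suspension, expect titers to rise and fall between contact times and dilutions, with substantial survival even above the label dose. This expectation rests on bench experience. A log reduction calculated from one plate can therefore mislead, by an unknown amount.

At 3% product, the sanitizer gathers concentrated, purified phages into clusters that look intact by electron microscopy. Clumping may explain the erratic counts, but that hasn't been shown. If ten infectious phages formed one plaque, kill would be overstated by one log. Alternatively, unneutralized PHMB may suppress plaques, which would call for better neutralization.

## How should I set up the test?

Comparing several times and dilutions is a workable way to notice unreliable counts, whatever their cause.

Mix 10 µL lysate, 90 µL water and 100 µL 10% whey for 2 minutes, aiming for about 10⁷ plaque-forming units (PFU) per mL. Add 800 µL sanitizer, or water for the control. Use final concentrations spanning the label dose.

Sample before addition and at 2, 10, 20 and 30 minutes, transferring 20 µL into 980 µL neutralizer. A starting recipe is M17 broth with 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine.

Plate consecutive tenfold dilutions in double-layer agar, continuing past the first expected blank. Calculate each titer separately, writing the dilution as a fraction:

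PFU/mL = plaques × 50 ÷ (mL plated × dilution).

Divide the pre-addition titer by five to allow for the added volume.

## Which sanitizers does this concern?

Erratic counts are known for one PHMB product and one nitric-phosphoric acid product. Whether they occur with other PHMB formulations, with other dairy phage groups or on surfaces isn't established. Benzalkonium chloride, hydrogen peroxide and povidone-iodine give consistent titers in this system, so the usual log₁₀(control titer ÷ treated titer) suits them.

## How do I decide what to report?

Alongside the test, add equal amounts of phage to already neutralized sanitizer and to water. If the neutralized sanitizer yields clearly fewer plaques, improve neutralization and repeat. Otherwise, if treated titers rebound or disagree across dilutions beyond the water control's scatter, suspect clumping and report only minimum survival. If they are consistent, report the log reduction.

Call that result a reduction in PFU, since stable clumps could give consistent counts. For minimum survival, use the highest well-supported titer at or after the contact time.

If you can't run the check, report survivors without a kill figure. If survivors clearly exceed 0.01% of the water control, reject that dose and contact time as missing Europe's four-log requirement.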